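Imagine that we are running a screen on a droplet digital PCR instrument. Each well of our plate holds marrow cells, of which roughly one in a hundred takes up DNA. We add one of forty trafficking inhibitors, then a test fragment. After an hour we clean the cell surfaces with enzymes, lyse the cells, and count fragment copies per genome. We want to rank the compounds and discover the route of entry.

Now, those droplets count molecules precisely, but can they tell you which cells the molecules came from? They cannot. For every cell a compound can inhibit, there are ninety-nine others it might puncture. If just one admits a normal load, a perfect inhibitor looks inactive. If twenty do, it looks like a twentyfold activator, and your enzymes may not remove that signal.

So run an imaging plate first, using these same cells, because damage depends on cell type. Use fluorescent DNA and protease stripping to find the competent fraction, f. At each dose, add an impermeant dye alongside the DNA to find the newly leaky fraction, d. Divide the probe brightness of leaky cells by that of competent cells to get k. Leakage adds about kd/f to your treated-to-control ratio. Rank compounds only where that term is much smaller than the drop you want to see, and believe a route only when independent inhibitors repeatedly agree.

This safeguard is reasoned rather than validated, so look at your highest wells under the microscope yourself.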